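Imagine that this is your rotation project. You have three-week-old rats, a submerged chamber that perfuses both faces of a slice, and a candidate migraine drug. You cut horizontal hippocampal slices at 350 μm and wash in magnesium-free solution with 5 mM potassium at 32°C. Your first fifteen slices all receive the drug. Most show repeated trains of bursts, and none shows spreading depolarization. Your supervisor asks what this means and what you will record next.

A hasty report would credit the drug with preventing something that was unlikely to happen anyway. Untreated submerged rat slices give little or no spreading depolarization, or SD, in this solution. Roughly three quarters give seizure-like events instead. That holds even at three weeks, and even with flow on both sides.

You may have had mice in mind. With two-sided flow, about four in five mouse slices give SD, and with flow on top alone, about one in five. Species and chamber largely settle the matter before you add any drug. Preserved circuitry and oxygenation may explain this, but neither is proven.

So begin by choosing your event. For spontaneous SD on this rig, use mice. For SD in rats, use a true interface chamber or evoke it with focal potassium. Otherwise, compare seizure-like events between drug and vehicle, expect them in 50–90% of controls, and log SD as an exception.

Next, record from CA3, the usual origin of SD, for the whole hour. In mice you will wait around 35 minutes for the first event, and only half the waves reach CA1.

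Then tell the events apart. Their opening bursts look alike, so use DC recording and transmitted light. In mice, seizure-like events burst above 1 Hz for some 40 seconds, shift the potential about −0.7 mV, and brighten the subfields together by 2–4%. SD shifts it about −3 mV, and a 13–18% brightening creeps along at 3–4 mm/min. Draw your boundaries from your own data and score each slice for both.

Finally, question any zero. Run untreated mouse slices to show that your rig can produce and detect SD. Then divide three by your slice count for the approximate 95% upper bound. Fifteen negative slices still allow 20%, and more if they cluster by animal. My planning figures have a narrow evidence base, so check them against your own controls.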